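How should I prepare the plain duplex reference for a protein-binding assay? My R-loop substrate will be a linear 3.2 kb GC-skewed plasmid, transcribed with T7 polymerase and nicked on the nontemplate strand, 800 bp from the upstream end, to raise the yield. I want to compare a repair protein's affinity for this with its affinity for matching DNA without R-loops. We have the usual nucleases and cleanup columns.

You can either make a reference that was never opened or try to close an opened one, and a strand break makes those different things. Once lifted off its partner, a strand with a free end can adopt a fold that persists after the obstacle to reannealing is removed.

The tempting route here is to treat some R-loop substrate with RNase H. Your supposed duplex could then contain forks and gaps, which many repair proteins bind. If yours does, you would underestimate its preference for R-loops.

Use nicked DNA taken through a mock reaction without polymerase. After transcription from a nick, the displaced strand often pairs internally, most likely as hairpins, and removing the RNA can leave 100–200 nucleotides of naked template.

If you also want an RNase H-treated sample, characterize it first. Find an S1 dose that barely affects the mock reference, then digest transcribed DNA with each enzyme alone and both together. Extra cleavage with both, giving an 800 bp band ending at the nick and a downstream smear near 2.2–2.3 kb, indicates gaps. Their lifetime is unknown, so also probe with S1 after the delay you would use before binding. If those products persist, label the sample as gapped, and keep the untranscribed DNA as your duplex reference.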